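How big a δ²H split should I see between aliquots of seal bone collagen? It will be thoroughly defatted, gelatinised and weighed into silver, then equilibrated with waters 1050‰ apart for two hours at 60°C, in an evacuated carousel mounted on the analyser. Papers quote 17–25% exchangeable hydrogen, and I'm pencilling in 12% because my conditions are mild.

With seal bone, most people would worry about hydrogen from lipids, but your defatting deals with that. I'd look at the ancestry of your estimate, which is another method's number with a discount applied. An adjusted figure still leans toward its source if the adjustment misses a real difference. RNA-folding models show how assumptions linger: trained on diverged sequences, they can overcall base pairs in identical ones, probably because they still read conservation as pairing.

Those papers mostly equilibrated offline, where samples may regain moisture and appear to exchange more. Yours stay out of the air. Your 12% predicts about 125‰, so a healthy run could seem only half equilibrated.

Start from online measurements, which put bone collagen at about 6% under your conditions, roughly 5–10%. Expect a split around 60–65‰, with about 50–105‰ plausible. That may not hold everywhere, as other labs' results are mixed, so check your first pairs alongside keratin, caffeine and sealed water standards. Divide each split by 1050 and by your stated fractionation factor. If you get 5–6% with good standards, use it, and don't lengthen the equilibration.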